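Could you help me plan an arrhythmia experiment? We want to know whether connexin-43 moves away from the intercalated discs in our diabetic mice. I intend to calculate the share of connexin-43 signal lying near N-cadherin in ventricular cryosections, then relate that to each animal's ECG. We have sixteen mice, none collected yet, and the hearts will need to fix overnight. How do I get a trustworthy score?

Most people would fix in paraformaldehyde or a published acidified glyoxal mixture, then tune thresholds. Either can leave N-cadherin so faint that you miss discs and count their connexin-43 as displaced. Instead, perfuse and fix overnight at 4°C with 3% glyoxal alone: 9 mL of 40% stock plus 111 mL of PBS. Skip ethanol and, above all, acetic acid, since even a little destroys most disc contrast. The connexin-43 evidence is uncertain, so check spare healthy hearts against brief and overnight paraformaldehyde, looking for connexin-43 beside clear N-cadherin bands.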